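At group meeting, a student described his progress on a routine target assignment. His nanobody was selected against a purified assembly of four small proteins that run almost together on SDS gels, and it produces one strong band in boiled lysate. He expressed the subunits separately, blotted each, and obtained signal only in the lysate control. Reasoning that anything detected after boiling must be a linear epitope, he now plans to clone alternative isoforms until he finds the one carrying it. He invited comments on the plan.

The weak point is the assumption that proteins stay unfolded and separate after transfer. When partners migrate to the same place, removal of SDS may let them associate again. A nanobody can thus produce an ordinary-looking band while recognizing only a heterodimer. This is known from one nanobody against histones H2A and H2B, and its prevalence is uncertain, but his blot could not have revealed it.

Before cloning anything, he should give the subunits their natural partners in the same well. The next gel needs lysate, each protein alone, each natural pair and the complete set. Preassembled material is preferable, although equimolar mixtures will serve. A given protein must be equally abundant in every purified lane that contains it, starting near 0.5–1 µg and adjusted toward its level in reactive lysate. Individual partners belong in nonadjacent wells, with sample buffer in empty ones.

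He should resist switching to a more resolving gel or a different transfer, which might destroy the overlap. Duplicate lysate and complete-set lanes go beyond a second ladder. After Ponceau staining, he can cut these off for detection reagents alone and probe everything else with nanobody.

Should a subunit now react by itself, it needs no partner. Should a pair react while both constituents remain negative, partner dependence is the working explanation. If only the complete set works, successive omissions will show which members matter.

Two confirmations follow. In an overlay, replicate strips of each separately blotted partner are incubated with its soluble counterpart or buffer, washed and probed. Only the counterpart should restore binding. In an ELISA, single proteins, pairs and the whole assembly are coated in serial dilutions beginning around 10 µg/mL. An irrelevant nanobody measures nonspecific sticking, and conventional antibodies establish that unreactive subunits reached the plate.

Neither assay distinguishes an epitope spanning two chains from one chain shaped by its neighbor. Isoforms, modifications and unrelated proteins move up the agenda once assembled material has also failed to bind.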